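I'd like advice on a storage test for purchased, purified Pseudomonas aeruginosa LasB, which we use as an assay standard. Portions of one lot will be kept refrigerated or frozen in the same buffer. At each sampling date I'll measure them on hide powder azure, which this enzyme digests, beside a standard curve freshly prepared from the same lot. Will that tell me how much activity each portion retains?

Yes, hide suits this job. Its known blind spot concerns culture filtrates, where it misses the protease loss of lasR mutants in some clinical strain backgrounds and casein or elastin is needed to see it. You have one purified enzyme measured against its own standard curve. No strain background or changing enzyme mixture enters the comparison, and the curve shows directly whether less enzyme gives less color.

At each date, run the stored portions and fresh standards together, with equal amounts of substrate and identical incubation and mixing. Include a buffer blank. Remove the undigested powder, read the released dye, and subtract the blank.

Read each sample off the responsive part of the curve, diluting and repeating any that fall on the plateau. After allowing for dilution, divide the equivalent concentration of fresh enzyme by the sample's nominal concentration and multiply by 100.

Report that figure as the percentage of hide-degrading activity retained. There is no need to add another substrate, so run the storage test as planned.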